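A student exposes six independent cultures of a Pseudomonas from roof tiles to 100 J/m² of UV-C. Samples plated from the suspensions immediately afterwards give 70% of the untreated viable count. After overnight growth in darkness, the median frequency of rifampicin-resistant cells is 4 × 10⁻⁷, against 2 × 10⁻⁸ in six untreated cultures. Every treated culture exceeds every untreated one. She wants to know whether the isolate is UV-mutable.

**Question 1. Is there reason to think that killing has hidden this isolate's response?**

No. That concern arises when a sensitive strain gives little or no induction after a dose that destroys most of its cells, or when a negative comes without survival data. Lower doses must then be tried before interpretation. Here, 70% of the cells survived, as measured in the exposed liquid before regrowth, so the ordinary calculation applies.

**Question 2. How large is the induction, and does it answer her question?**

Dividing the treated median by the untreated median gives (4 × 10⁻⁷)/(2 × 10⁻⁸), or 20-fold. With six independent cultures per group and no overlap, a two-sided Mann–Whitney test is significant at the 0.05 level. The isolate is UV-mutable, and she needs no further doses to say so.

**Question 3. What belongs in her report?**

She should state that 100 J/m² produced 20-fold induction with 70% survival, and give the replication and statistical test. The figure describes that exposure and need not be the isolate's maximum. Identifying the polymerase behind it would be a separate genetic project.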